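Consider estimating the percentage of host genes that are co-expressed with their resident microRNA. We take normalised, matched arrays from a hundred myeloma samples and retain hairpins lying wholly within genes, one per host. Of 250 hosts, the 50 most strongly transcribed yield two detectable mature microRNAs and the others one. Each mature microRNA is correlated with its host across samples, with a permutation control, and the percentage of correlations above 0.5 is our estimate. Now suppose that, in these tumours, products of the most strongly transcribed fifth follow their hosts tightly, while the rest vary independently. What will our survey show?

We first need to ask what we are counting. Our question concerns host genes, but we calculate one correlation per mature microRNA, so a hairpin with two detectable products enters twice. This would do little harm if such hairpins were as likely as any others to follow their hosts. Here, however, the hosts counted twice are exactly the co-expressed ones.

The 50 strongly transcribed hosts contribute 100 correlations, essentially all above 0.5. The other 200 contribute 200 correlations, and with a hundred samples almost none will exceed 0.5 by chance. We therefore obtain 100 out of 300, whereas the proportion of hosts is 50 out of 250. The permutation control will not warn us, because the correlations are real and the error lies in their weighting.

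We should instead score each host once, using a rule fixed beforehand, such as taking its more abundant mature product. As designed, our survey will report about 33%, overstating the true figure of 20% by two-thirds.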